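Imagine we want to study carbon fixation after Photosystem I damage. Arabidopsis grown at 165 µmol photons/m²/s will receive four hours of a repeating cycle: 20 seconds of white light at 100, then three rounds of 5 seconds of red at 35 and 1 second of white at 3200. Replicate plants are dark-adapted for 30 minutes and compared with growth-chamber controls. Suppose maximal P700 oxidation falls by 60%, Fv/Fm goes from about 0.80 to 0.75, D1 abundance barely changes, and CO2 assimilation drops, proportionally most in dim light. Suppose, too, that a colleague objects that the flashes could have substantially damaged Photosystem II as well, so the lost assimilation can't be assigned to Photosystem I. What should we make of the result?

Maximal P700 oxidation reports the pool of Photosystem I centres that can be photo-oxidised, whereas Fv/Fm reports the maximum efficiency of Photosystem II. If the flashes had mainly damaged Photosystem II, Fv/Fm should have fallen sharply while P700 remained oxidisable under far-red light and a saturating pulse. The supposed results show the reverse, as expected when brief flashes drive electrons into Photosystem I faster than its acceptors can remove them.

The objection still deserves sizing. Stable D1 is only supporting evidence, since an immunoblot also counts inactive protein. Fv/Fm is nonlinear too, so its roughly 6% decline can understate the fraction of centres affected. However, damage comparable to the Photosystem I loss should push it well below 0.75. Some of the small decline may also reflect lingering quenching or a raised minimum fluorescence from a reduced plastoquinone pool. Thirty minutes of darkness allows too little repair to conceal extensive injury.

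The larger assimilation loss in dim light might also seem to implicate Photosystem II, because it indicates reduced quantum yield. Yet the photosystems work in series, and light absorbed by damaged Photosystem I is also wasted. Brighter light drives the surviving centres faster while controls approach their carbon-fixation limit, narrowing the gap. That pattern fits Photosystem I damage, although it would not identify the damaged photosystem by itself.

The result is best read as predominantly Photosystem I photoinhibition, which is the likeliest main cause of the lost assimilation. The measured change in Photosystem II efficiency would account for only a modest loss in dim light, roughly 5 to 10%. It should be reported as a minor accompanying effect, and it does not support the claim of substantial Photosystem II damage.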